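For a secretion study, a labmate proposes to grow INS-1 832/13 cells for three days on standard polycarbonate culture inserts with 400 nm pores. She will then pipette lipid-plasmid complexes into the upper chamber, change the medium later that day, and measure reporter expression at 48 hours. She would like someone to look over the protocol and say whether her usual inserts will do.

Her usual inserts will do. The pairing of beta cells and porous polycarbonate deserves a moment's thought, because it performs badly in one particular procedure. If INS-1 cells are spun onto nanopores and electrically pulsed within minutes, bare, PVP-coated and fibronectin-coated membranes all deliver very little plasmid. That procedure calls for an alumina coating.

Here the DNA arrives from above, in lipid complexes that settle on the exposed side of an established culture. It doesn't have to cross the membrane, and no pulse is applied. Whether alumina helps by improving the seal over the pores or by easing plasmid through them, her transfection relies on neither. Coating the inserts would add a fabrication step and change the growth surface for no expected gain.

She should keep the normal lipofection precautions, which are healthy cells at the recommended density, a suitable ratio of lipid to DNA, and a reagent-only well for background and toxicity. I would sign off the protocol as written, with the standard inserts.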